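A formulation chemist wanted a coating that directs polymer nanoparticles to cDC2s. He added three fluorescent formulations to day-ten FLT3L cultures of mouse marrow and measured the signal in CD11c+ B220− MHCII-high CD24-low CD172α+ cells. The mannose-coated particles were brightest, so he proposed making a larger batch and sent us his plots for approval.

His ranking may reflect delivery to precursors. These can account for half that gate, and they engulf far more particles than cDC2s while priming T cells poorly. Before scaling up, he should repeat the incubation at 37°C and 4°C, then stain chilled cells for CD115, CX3CR1 and CD83 as well. He should rank coatings by cold-subtracted signal in CD115− CX3CR1− cells, splitting these by CD83 for maturity and reporting double-positive precursors separately. The best coating is the one that reaches the double-negative cells, even if their signal is modest.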